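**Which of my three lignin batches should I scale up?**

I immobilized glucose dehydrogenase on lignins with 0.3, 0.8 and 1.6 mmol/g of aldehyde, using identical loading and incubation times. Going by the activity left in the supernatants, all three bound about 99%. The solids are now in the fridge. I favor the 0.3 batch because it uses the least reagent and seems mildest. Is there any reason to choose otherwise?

I would bet on the 1.6 batch, but take those solids out and assay them. Lignin adsorbs protein so readily that matching supernatants can hide an order of magnitude in performance.

Wash each solid, measure its activity per gram, and scale up the winner. To see how much function survived, divide activity per milligram of bound protein by that of the free enzyme. A few percent would be unsurprising.

The idea that fewer linkages are milder comes from supports like agarose, whose backbone leaves proteins alone. On lightly modified lignin, the enzyme probably lies against bare hydrophobic patches and is inactivated. That mechanism is inferred, and the trend has not been widely tested, so let your assay decide.

Also run a blank by reducing unused carrier with sodium borohydride, rinsing it, and offering enzyme as before. If it binds plenty without aldehydes and your recovery is low, try a hydrophilic layer, such as grafted glucosamine oxidized with periodate. I would not count on glycerol or detergent in the binding buffer to rescue things.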